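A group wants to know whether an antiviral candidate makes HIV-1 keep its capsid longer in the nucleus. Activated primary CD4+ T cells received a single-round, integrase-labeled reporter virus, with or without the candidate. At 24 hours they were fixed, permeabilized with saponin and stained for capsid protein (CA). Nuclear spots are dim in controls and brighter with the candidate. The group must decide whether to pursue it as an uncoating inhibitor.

**1. Does the brighter signal justify that decision?**

No. CPSF6 binds nuclear capsids and keeps antibodies off them, so the dim controls may contain abundant CA. A compound that merely reduced this coating would also brighten the spots. Good cytoplasmic staining cannot settle the matter, because those particles are accessible already. Both arms must be unmasked, which in these cells and SupT1 takes PF74 plus methanol. Either alone is adequate in HeLa-derived cells, so protocols cannot be assumed to transfer, and macrophages would need testing too.

**2. How should the measurement be repeated?**

Begin by comparing no unmasking, PF74 only, methanol only and the combination. Verify that the integrase label tolerates methanol and that PF74 strips CPSF6 from nuclear spots without changing extranuclear CA. CPSF6 removal alone does not demonstrate antibody access.

Then split each arm at 22 hours into 15 µM PF74 or DMSO for 2 hours at 37°C. Adopt a shorter pulse if it proves equally effective. Settle the cells on coated glass, still in drug, and fix for 15 minutes in 4% formaldehyde. Wash, apply ice-cold methanol for 10 minutes, wash in PBS, block and add primary antibody.

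Define spots in three dimensions by integrase. Divide each spot's mean CA signal by the average for glass-bound virions in the identically stained DMSO sample. Compare spots per nucleus between PF74 and DMSO, because laboratories differ over whether the drug makes them disappear.

**3. What can the group then conclude?**

If the gap closes, unequal antibody access is a likely explanation. If it persists, delayed uncoating is still unproven, since several capsids can share a spot and push its value above 1. The claim needs higher-resolution imaging. PF74 can open capsids, expose viral DNA and relocate complexes away from speckles, so the candidate's effects on integrity, DNA exposure and location must be measured in samples that never received PF74.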